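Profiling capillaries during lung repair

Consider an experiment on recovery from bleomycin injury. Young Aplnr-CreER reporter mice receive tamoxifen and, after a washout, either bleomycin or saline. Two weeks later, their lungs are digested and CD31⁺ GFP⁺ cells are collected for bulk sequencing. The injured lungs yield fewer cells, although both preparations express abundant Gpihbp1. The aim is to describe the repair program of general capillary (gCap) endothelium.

The unequal yield deserves attention, because injury may have changed the mixture of cells recovered. Besides gCap cells, Aplnr-CreER marks subsets in arteries and veins of various sizes, including the large ones. These normally make up about 4% of the label in tissue, although histology can overlook minute vessels and the proportion after sorting remains unmeasured. If capillary cells are preferentially lost, transcripts from this minority rise and resemble a repair response. Gpihbp1 offers no protection, since marked venules also express it.

The reporter gate is adequate for questions about gCap-enriched endothelium. A claim about gCap cells themselves calls for further gates, validated separately in injured and control lungs. Test CD157 exclusion and Kit-high selection against fluorescence-minus-one controls. Compare the starting, selected and excluded populations, seeking depletion of independent venous and arterial transcripts such as Slc6a2, Amigo2 and Gja5.

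Examine the excluded cells carefully. Activated gCap cells keep GFP while lowering identity markers, so Kit selection may remove the very cells under study. When it does, use single-cell sequencing of the whole reporter population and identify gCap cells computationally.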